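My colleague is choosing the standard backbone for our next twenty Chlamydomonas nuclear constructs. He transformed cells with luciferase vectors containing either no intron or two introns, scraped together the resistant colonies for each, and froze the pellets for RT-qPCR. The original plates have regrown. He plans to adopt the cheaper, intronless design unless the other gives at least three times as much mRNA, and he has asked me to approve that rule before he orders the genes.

The rule could reject the better backbone. Resistant colonies are often mostly non-expressers, with the expressing share running from below 5% to roughly 80%. Think of pool signal as f × m + b, where f is that share, m is the expressers' mean level and b is background. When b dominates, the mRNA ratio approaches one however many colonies are scraped, although a sensitive luciferase assay may still separate the vectors.

Before ordering, he should grow about 160 random colonies per vector in 200 µL TAP for three days. He should read luciferase, subtract the parent's signal, divide by chlorophyll fluorescence and count the positives. If most express with both vectors, his pellets will serve. If few do, he should expand and retest the best five per vector, then extract each separately for RT-qPCR.

The decision should weigh that ratio, labeled as describing top expressers, alongside the fraction expressing and unselected pool activity. Support for this precaution is narrow and results vary among labs, so he should verify that his signals clear parental and no-reverse-transcriptase controls and follow luciferase activity.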